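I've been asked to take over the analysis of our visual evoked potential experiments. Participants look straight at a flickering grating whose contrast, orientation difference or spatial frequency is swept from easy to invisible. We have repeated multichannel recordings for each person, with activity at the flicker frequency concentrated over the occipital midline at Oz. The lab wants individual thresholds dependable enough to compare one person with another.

Ordinarily I would reference to the average of the entire cap, but that barely touches background rhythms shared across the back of the head, and it can spread distant muscle activity into my best channel. A large response helps little if its noise is large too.

So, once damaged channels are interpolated, my reference will be the average of five sites: Oz, O1, O2, POz and Iz. Like a Laplacian, it keeps what is sharply peaked and suppresses what is widespread. I expect smaller amplitudes and, quite possibly, larger z-scores, meaning response amplitude minus the noise-bin mean, over the noise-bin standard deviation. I must read thresholds from one electrode, whichever scores best over the easier half of the sweep. Pooling the five waveforms would give me a flat line.

My hopes for better reliability apply to contrast and orientation. The evidence is limited, and I have no grounds to expect it for spatial frequency. For each sweep type, I'll run both references and compare z, missing thresholds and repeat agreement, bootstrapping participants for intervals.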